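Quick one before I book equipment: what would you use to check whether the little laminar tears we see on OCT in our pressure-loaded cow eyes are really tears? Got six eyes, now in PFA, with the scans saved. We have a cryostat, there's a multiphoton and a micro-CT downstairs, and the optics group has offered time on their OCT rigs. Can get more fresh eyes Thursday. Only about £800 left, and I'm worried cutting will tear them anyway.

Book the multiphoton and use second harmonic imaging, which shows collagen beams without staining or sectioning through them. Real tears should have broken, frayed ends, whereas OCT artefacts will have continuous beams and vessel channels will have smooth walls.

Trim one fixed nerve head with a generous scleral rim, rinse in PBS, and start around 800 nm excitation with 400 nm detection, a long working distance water objective and 2 to 5 micron steps. Match locations to the OCT using vessels and an orientation notch. Expect only a few hundred microns of penetration, so you may need to remove overlying tissue or clear it.

On Thursday, get three or four unloaded controls and process them identically, then score blind. That tells you whether handling causes tears. Also borrow the OCT to scan a couple of fresh eyes before, during and after loading, at two angles. Shadows shift with beam direction, though OCT alone won't prove rupture.

If the tears border the sclera, ask for a rig with polarisation-diversity detection. Scleral birefringence can make intact tissue look dark on conventional OCT, though this is unconfirmed in cow eyes. Find the gap in the |E1 + E2|² image from the two balanced channels, then check the same slice in |E1|² + |E2|². If it fills in, it's an artefact.

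If the sites are too deep for the multiphoton, use micro-CT with phosphotungstic acid staining, provided it can reach voxels of a few microns. Allow days for staining and expect some shrinkage. Leave the cryostat until last, since it could create the very tears you're looking for.

Check hourly rates, spend about £200 on the pilot, and move the fixed eyes into cold PBS meanwhile.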